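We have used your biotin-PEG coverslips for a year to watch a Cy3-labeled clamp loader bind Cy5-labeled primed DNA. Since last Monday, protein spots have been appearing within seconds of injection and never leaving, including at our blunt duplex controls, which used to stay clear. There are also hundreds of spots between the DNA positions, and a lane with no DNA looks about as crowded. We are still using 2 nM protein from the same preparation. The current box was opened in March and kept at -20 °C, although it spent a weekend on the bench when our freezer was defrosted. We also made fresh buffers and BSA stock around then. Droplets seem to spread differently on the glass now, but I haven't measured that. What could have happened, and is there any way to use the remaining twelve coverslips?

Most likely the PEG layer deteriorated during the defrost, especially if moisture condensed inside the cold, already opened box. The crowded lane without DNA shows that protein is sticking to the surface, and altered wetting fits that. The next suspect is the new BSA or buffer, which could be blocking poorly or making the loader aggregate.

To tell them apart, use one coverslip without DNA and compare 2 nM protein in your current solutions against old or borrowed ones that work. Run the same pair on a fresh coverslip if you can. If sticking follows the solutions, swap the BSA and buffer separately and remake the culprit, checking pH, salt and magnesium. Your coverslips are then probably fine.

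If it follows the glass, I'd try these in order:

1. Incubate a lane with 0.2% Tween-20 for 10 minutes before adding streptavidin, then rinse well. This covers hydrophobic defects.
2. Block with 1 mg/mL of trusted BSA or casein for 10 minutes, and keep 0.1 mg/mL in the imaging buffer.
3. Re-PEGylate an unassembled coverslip with a short methyl-PEG NHS ester such as MS(PEG)4, at about 25 mM in fresh 0.1 M sodium bicarbonate, pH 8.5. Mix it just before use, incubate for one to two hours, then rinse and dry. This fills gaps only if the glass has an aminosilane layer with surviving amines.

Accept a rescue only if the lane without DNA and the blunt duplexes stay clear, DNA tethers at its usual density, and dwell times on primed DNA match your earlier data. With sticking this heavy, recovery may be partial. If two or three coverslips fail, replace the box and keep the rest for alignment or DNA-only tests.

Store the replacements individually in tubes, vacuum sealed or under nitrogen with desiccant, at -20 °C. Let each reach room temperature before opening so that water can't condense on it.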